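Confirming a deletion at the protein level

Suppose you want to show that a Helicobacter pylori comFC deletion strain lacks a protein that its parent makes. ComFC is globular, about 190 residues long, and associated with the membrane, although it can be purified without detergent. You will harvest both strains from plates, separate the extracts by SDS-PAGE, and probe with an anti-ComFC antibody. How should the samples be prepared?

Omit the customary boiling step. With at least one antibody, native ComFC gives a weak, specific band in unboiled extract and none after boiling, so parent and mutant look alike. Prepare cold extracts with protease inhibitors, add SDS sample buffer, and load promptly. Identify ComFC by its absence from the mutant.

Small size and detergent-free purification are thus no assurance that a signal survives heating. Because the finding covers one protein and one antibody, give any other pairing boiled and unboiled lanes on its first blot. Retain boiling if the specific band is at least as strong, and otherwise drop it.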